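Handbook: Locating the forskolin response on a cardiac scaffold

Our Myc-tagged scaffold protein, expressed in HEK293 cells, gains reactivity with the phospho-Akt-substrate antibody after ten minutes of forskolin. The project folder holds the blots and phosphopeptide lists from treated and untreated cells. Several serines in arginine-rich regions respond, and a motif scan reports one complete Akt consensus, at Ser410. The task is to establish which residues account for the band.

1. Treat every responsive site with nearby upstream basic residues as a candidate, and clone combined mutants alongside the singles. The antibody can bind sites lacking the −5 arginine, so S410A alone will probably leave a band.

2. Record gaps in peptide coverage, because unobserved sites may contribute too.

3. Blot wild type and all mutants with and without forskolin. Divide phospho-signal by Myc signal to correct for recovery.

4. Calculate retention as (mutant stimulated − mutant basal) / (wild-type stimulated − wild-type basal). Measure it each time, since motif fit cannot predict it and the existing mutant evidence is sparse.

5. Add substitutions until induction reaches background, then check partner binding, since a damaged scaffold could also lose signal. This implicates the set. Restore serines individually to learn which ones are detected.

6. Verify each site on endogenous scaffold with a site-specific antibody validated against its mutant, because overexpression can alter phosphorylation.

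7. Assign the kinase using PKA and Akt inhibitors, with known substrates as controls. The antibody binds products of both enzymes.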